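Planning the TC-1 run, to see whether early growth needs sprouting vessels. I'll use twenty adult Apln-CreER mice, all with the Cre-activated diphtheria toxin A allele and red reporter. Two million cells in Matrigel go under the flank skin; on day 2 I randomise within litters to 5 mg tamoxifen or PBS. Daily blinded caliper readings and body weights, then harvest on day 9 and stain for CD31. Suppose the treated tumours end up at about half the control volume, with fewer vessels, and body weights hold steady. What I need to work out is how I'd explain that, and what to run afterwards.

Let's draw the intended chain first. Tamoxifen activates CreER in Apln-expressing cells, which in a growing tumour are mainly sprouting endothelium. Those cells die, fewer vessels form, and growth slows. A day 2 dose should stay active for a few days, overlapping early vessel ingrowth, and the implanted TC-1 cells carry no ablation allele.

We have a second arrow to consider, because only one arm receives tamoxifen and its vehicle. Five milligrams is roughly 200 mg/kg, and tamoxifen can inhibit angiogenesis and tumour cell growth by itself. To replace our explanation, however, one pulse would have to halve a fast-growing tumour that is not regarded as oestrogen-dependent. A partial contribution is credible, but I think the whole effect is more likely to come mainly from killing the sprouts. This comparison cannot measure the split.

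Could we instead be making the mice ill by ablating cells elsewhere? Some normal endothelium expresses Apln, but most quiescent vessels express little. Illness severe enough to halve tumour growth would probably show in daily weights, so we can rank that low without claiming that every organ is untouched.

Our working explanation would be that ablating Apln-positive sprouting endothelium reduces vascularisation and slows early TC-1 growth. That suggests sprouting supports growth, without showing an absolute requirement. Before making the causal claim firmly, we should run Apln-CreER littermates with and without the toxin allele, each given tamoxifen or its actual vehicle. We should match sexes because Apln is X-linked. I expect tamoxifen to shrink tumours much more in the toxin carriers, whereas equal shrinkage would point to the drug or CreER activation. We can add an early harvest for endothelial death, followed by perfusion and hypoxia staining. The red reporter will be most informative in the toxin-free mice, since successfully ablated cells disappear.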